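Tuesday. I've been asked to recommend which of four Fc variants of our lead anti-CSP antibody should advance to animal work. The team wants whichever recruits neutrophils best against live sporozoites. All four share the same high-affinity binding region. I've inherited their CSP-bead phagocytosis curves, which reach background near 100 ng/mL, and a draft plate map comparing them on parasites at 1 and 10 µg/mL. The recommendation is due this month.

My recommendation depends on testing doses where the variants can differ. The draft borrows its doses from beads, which can badly understate potency. A strong antibody may drive sporozoite uptake at just a few ng/mL. At microgram doses I could get four saturated responses, muddied by direct killing, and wrongly call the variants equivalent.

So I'll put the top dose around the bead floor and run 125, 25, 5, 1, 0.2 and 0.04 ng/mL. Each well gets 10,000 fluorescent sporozoites with antibody for 25 minutes at 37°C, then 10,000 neutrophils, a spin, and another 25 minutes. I'll use one parasite source and fix volume and count, since so little antibody can be depleted. I also need no-antibody wells, an N297G Fc-silent control, and a neutrophil-free viability check at the top dose.

This range is an extrapolation. If everything is high, I'll move down, and if uptake is still climbing, I'll extend upward while watching viability. Then I'll compare variants at closely spaced doses around the midpoint. The bead ranking is a useful cross-check, though narrow gaps may not carry over.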